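In chinchilla round-window recordings with a quiet probe tone, a moderate suppressor near the probe frequency leaves only a small residual cochlear microphonic (CM), so this obvious choice costs signal. The residual is the vector difference between probe-frequency responses without and with the suppressor. With a 4-kHz probe, expect it about 18 dB below the probe-alone CM, versus about 8 dB below with a suppressor at 2.1 times the probe frequency.

A likely explanation is that hair-cell currents at the probe's peak differ in phase and cancel, while more basal currents add. Greater distance from the electrode could also explain part of the gap. In general, a distant electrode sums currents as vectors, and subtraction reveals only what the suppressor changed, so a small residual need not mean weak hair cells.

The residual reflects function near the suppressor's cochlear place. Plotting the higher-ratio residual against probe frequency therefore misplaces damage by about an octave.

1. Set the suppressor to the frequency you want to test, and divide that frequency by 2.1 to set the probe. This spacing improves signal-to-noise ratio for mid-frequency probes, but it no longer samples the probe's own peak and does not enlarge the drop caused by damage.
2. As workable settings, use a 30 dB SPL probe and a 55 dB SPL suppressor from separate speakers.
3. Repeat each condition and estimate noise from half the difference between repeats. A workable criterion is a baseline residual more than 6 dB above noise.
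4. Sweep both tones at a fixed ratio and plot residual changes against suppressor frequency.

This approach locates acute mid-frequency acoustic trauma in chinchillas but isn't established for more apical damage. Dependence on the suppressor's place plausibly extends to other mammals at similar levels. The same residual sizes shouldn't be assumed with other stimuli or electrode sites. In a similar preparation, provisionally assign residuals to the suppressor's place and set averaging from your own noise floor.

There, spend a few minutes piloting both ratios at several neighboring frequencies in two or three healthy ears. If only one reliably clears noise, use it. If neither does, improve the electrode or averaging before inferring damage or raising the suppressor level, which may blur localization.

The probe-alone CM is enough for a gross check that basal hair cells respond. A near-probe suppressor registers broad mid-frequency damage about as strongly as a higher one, provided its residual clears noise. If your question concerns the probe's own peak region, put the suppressor 43 Hz below the probe. Otherwise, use the 2.1 ratio with the suppressor at the target frequency.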